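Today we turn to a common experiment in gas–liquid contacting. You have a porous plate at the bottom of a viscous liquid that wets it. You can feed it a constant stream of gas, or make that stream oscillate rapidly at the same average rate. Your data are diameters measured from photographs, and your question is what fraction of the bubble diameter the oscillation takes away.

Your training tells you to alternate. That works when the apparatus forgets each treatment, and this plate remembers. The likely reason is that reverse pulses drag liquid inside and narrow the pores. Go back to constant flow, and you should expect bubbles something like 25 to 45 percent below their original size. Use those as your reference, and half of the real difference could vanish.

Can you wait it out? Perhaps in half an hour, but perhaps only by drying the plate. Even a flat reading may be flat at the wrong level.

So begin with a clean, dry plate, and complete every constant-flow measurement before a single pulse reaches it. Don't run it in with the oscillator. Let each mode settle, give both blocks similar durations, and use the first to judge drift. Your answer is the drop in mean diameter divided by the original mean.

This rests on narrow evidence, and a sealed cell may exaggerate it. Test your own by restoring constant flow at the end. You have recovery only when both the mean and the histogram match the beginning.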